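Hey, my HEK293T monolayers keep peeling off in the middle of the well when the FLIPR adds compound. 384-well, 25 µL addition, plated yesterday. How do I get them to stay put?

A bare patch in the middle usually means the jet is blasting them off, so slow the dispense first.

1. Try about 10 µL/s, with the tips just under the final liquid surface, well clear of the cells. Turn off mixing.
2. Use poly-D-lysine plates, or coat at 50 µg/mL for an hour, rinse and dry. HEK293T cells grip plain plastic poorly.
3. Seed about 12,000 to 15,000 per well for 80 to 90% confluence, since overgrown layers lift as sheets.
4. Use no-wash loading, with calcium and magnesium in the buffer.

Test a few speeds and heights with buffer alone, then check under the microscope, making sure a dye addition still mixes promptly. If they keep lifting, add 12.5 µL at a correspondingly higher concentration.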